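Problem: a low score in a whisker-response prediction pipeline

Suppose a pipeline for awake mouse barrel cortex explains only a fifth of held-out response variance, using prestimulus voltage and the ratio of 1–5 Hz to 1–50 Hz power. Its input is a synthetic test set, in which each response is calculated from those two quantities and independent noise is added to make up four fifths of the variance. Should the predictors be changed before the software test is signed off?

Diagnosis: The predictors are right, and the score is the expected one.

A low score does call for a different band when the input is a real recording from awake mouse barrel cortex. There, the 1–5 Hz ratio understates how predictable whisker responses are, and tuning the numerator for each recording raises held-out variance explained by about half. That gain requires the prestimulus signal to hold information about the response that voltage and the narrow ratio miss.

This test set holds no such information. Its responses are generated from the very two quantities that the pipeline measures, and everything else is independent noise. Faster rhythms, gamma activity and movement have no separate route by which to influence them. With noise making up four fifths of the variance, one fifth is all that any predictor can be expected to explain, and the pipeline is reaching that ceiling.

Action: Keep prestimulus voltage and the 1–5 Hz over 1–50 Hz ratio, record the held-out score as matching the expected value, and sign off the test.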